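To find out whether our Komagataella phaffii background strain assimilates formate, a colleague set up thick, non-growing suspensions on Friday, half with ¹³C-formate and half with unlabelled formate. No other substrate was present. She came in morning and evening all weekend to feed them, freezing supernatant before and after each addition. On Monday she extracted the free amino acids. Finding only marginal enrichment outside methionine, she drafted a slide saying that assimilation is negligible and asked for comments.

Free metabolites in resting, formate-fed yeast can be less labelled on day three than on day one. The probable reason is that the cells run out of energy for assimilation while unlabelled carbon keeps arriving from their own biomass. Refeeding does not prevent this, and methionine can be the exception. Monday's extract therefore cannot support the slide's conclusion.

She should first assay the frozen supernatants. For every interval, she can divide the formate concentration consumed by the duration and the cell density to see whether, and when, uptake slowed.

The essential correction is to repeat the experiment and stop at roughly 24 hours, or sooner if uptake falls away sharply. Her unlabelled controls should stay. She should inspect serine and methionine first, counting a lower M+0 fraction as real only if the gap exceeds both the controls' deviation from theory and the spread among replicates.

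Neither the exact peak nor the size of the loss is well established. Extra aliquots at 2 and 72 hours would show whether her strain labels poorly throughout or labels early and then fades.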